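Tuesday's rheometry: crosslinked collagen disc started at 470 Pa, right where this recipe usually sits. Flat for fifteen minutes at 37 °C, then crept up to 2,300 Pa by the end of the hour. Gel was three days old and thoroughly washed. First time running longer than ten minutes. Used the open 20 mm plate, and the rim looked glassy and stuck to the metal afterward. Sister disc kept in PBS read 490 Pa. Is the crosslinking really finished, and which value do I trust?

Trust the 470 Pa. The later rise was almost certainly the gel drying at its exposed edge, which explains the glassy rim stuck to the metal. A parallel plate measurement is weighted heavily toward the outside of the disc, so even a thin dried ring can multiply the apparent modulus while the center stays soft. The initial plateau, your usual values and the sister disc at 490 Pa all agree, and your earlier runs were simply too short to show the problem.

The crosslinking is finished for practical purposes. After three days and thorough washing there should be little reagent left to react, and residual curing would be very unlikely to sit flat for fifteen minutes and then stiffen the gel fivefold. Report the average over the early plateau, note why you excluded the rest, and don't reuse that disc, since drying can change collagen permanently.

For longer runs, use a solvent trap with wet tissue inside, fitted as soon as the gap is set. Better still, surround the disc with PBS prewarmed to 37 °C if the lower plate has a cup. With neither, run a ring of light mineral oil around the exposed edge. Add any liquid after the plate has made contact, so it doesn't get underneath and cause slip. Keep your usual strain and frequency, and log the normal force, because a drying gel shrinks and tends to pull on the plate, giving you a useful warning.

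If you want confirmation, run a fresh disc for an hour with the edge protected. It should stay within roughly 10% of its starting value. If it still climbs under a solvent trap, repeat it submerged, as traps can leak enough to matter at 37 °C. You can also hold a disc in PBS at 37 °C for an hour and then take a quick reading, which separates warming from drying. For routine checks, your ten-minute method is fine as it is.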